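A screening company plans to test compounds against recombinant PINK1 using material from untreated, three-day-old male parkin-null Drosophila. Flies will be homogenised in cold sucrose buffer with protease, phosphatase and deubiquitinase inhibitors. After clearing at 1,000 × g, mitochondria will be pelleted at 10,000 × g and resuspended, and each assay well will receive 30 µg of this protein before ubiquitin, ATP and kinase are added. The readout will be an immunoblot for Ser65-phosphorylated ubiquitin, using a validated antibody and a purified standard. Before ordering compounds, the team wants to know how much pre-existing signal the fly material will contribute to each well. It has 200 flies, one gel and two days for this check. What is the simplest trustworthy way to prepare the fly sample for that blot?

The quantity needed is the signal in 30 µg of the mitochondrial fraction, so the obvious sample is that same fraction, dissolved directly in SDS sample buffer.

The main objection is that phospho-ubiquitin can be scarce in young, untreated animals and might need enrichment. Would a weak signal defeat this check, though? A whole well's worth, 30 µg, fits in one lane, and the screen uses the same antibody and readout. If that lane is blank while assay-relevant amounts of standard are visible, the team has the upper limit it needs. Affinity enrichment would only introduce an unknown recovery.

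A second objection is that flies without Parkin may accumulate the mark on damaged mitochondria, which need not sediment like healthy ones. Some could be thrown away with the debris or supernatant. That would matter for measuring the amount per animal, but anything discarded here is also discarded before the screen. Whole-fly lysate would therefore describe material the wells never receive.

The team should divide the flies into three batches, prepare each fraction exactly as for the assay, measure protein and heat 30 µg directly in SDS sample buffer. These samples should run beside a dilution series of the purified standard, with signal summed over each lane to include conjugates. One gel and an overnight antibody incubation fit the two days. The lane's brightness cannot be predicted from these facts, but confidence that it represents the pre-existing background is high.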